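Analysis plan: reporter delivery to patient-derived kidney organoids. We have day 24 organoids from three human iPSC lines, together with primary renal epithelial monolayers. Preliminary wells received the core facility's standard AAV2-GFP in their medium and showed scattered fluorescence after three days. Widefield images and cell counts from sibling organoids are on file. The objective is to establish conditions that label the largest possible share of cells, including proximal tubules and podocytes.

The primary factor will be capsid, with AAV6 as the lead candidate. In cultured human renal epithelium it can label most cells where AAV2 reaches only a small fraction. Optimising incubation time or organoid size around AAV2 could therefore leave the main limitation untouched.

AAV6 and AAV2 carrying identical cassettes will be added to the medium at 100,000 vector genomes (vg) per cell, alongside untransduced controls. Volume in mL will be cell count × 100,000 ÷ titre in vg/mL. Organoids will remain whole and suspended, one per low-adhesion well.

The primary endpoint is the GFP-positive percentage of live single cells at 72 hours, gated on controls and reported by line. A capsid gap that persists in monolayers will indicate that penetration alone cannot explain weak labelling.

Support for AAV6 in organoids is limited and image-based, so we will verify core and lineage coverage in sections stained with LTL for proximal tubules and PODXL for podocytes.

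The selected capsid will be retested with our experimental cargo. We will adopt the lowest adequate dose that leaves viability and injury markers unchanged.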